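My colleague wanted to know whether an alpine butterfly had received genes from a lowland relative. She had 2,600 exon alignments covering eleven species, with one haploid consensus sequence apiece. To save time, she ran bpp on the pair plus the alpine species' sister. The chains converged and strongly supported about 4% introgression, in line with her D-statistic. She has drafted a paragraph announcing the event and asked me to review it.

The announcement is premature. At this low level, with single sequences, a decisive verdict can reverse when species or other gene-flow events enter the model, and a matching D-statistic offers no protection. She should add alternative triplets, sets of about five spanning major events elsewhere, and an eleven-species run, fitting the larger sets with and without those events. The paragraph can stand if support persists in all of them. If they disagree, it should say unresolved. Such reversals are little studied, and neither the small nor the full analysis is known to be right.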